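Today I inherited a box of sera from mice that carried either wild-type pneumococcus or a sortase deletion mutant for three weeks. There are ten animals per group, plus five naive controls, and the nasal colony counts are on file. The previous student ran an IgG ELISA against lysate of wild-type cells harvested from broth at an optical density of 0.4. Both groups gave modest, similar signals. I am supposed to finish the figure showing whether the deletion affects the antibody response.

I can't call this a null result yet. These mice met bacteria growing as biofilms, and broth cells make a different mix of proteins. If the groups differ in antibodies to biofilm antigens, the old plates could have missed it. I need to retest on both lysates.

First I'll confirm by crystal violet staining that our wild type forms a good biofilm, since a poor former would add little signal. I'll dilute it 1:100 into Todd-Hewitt broth with 0.5% yeast extract and leave it in a polystyrene dish for 24 hours at 37°C in 5% CO₂. After two gentle PBS washes, I'll collect the adherent layer and lyse it exactly as I do a parallel mid-log culture. I'll match protein by BCA and coat each at 2 µg/mL.

Every serum, including the naive ones, goes on both wild-type lysates, titrated around 1:1,000. I'll plot both signals and each mouse's background-corrected biofilm-to-broth ratio, flagging denominators near background. The evidence for this approach covers few strains, so the groups may still match. If they separate, I'll check the colony counts for unequal exposure.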